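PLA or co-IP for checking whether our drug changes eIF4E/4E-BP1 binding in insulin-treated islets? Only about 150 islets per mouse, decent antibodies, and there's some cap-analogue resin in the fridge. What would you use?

I'd use the cap resin. It captures eIF4E with its bound partners, usually needs less material than co-IP, and avoids antibody light chain running near eIF4E.

1. Pilot with 50, 100 and 150 islets to find your detection limit. Expect only a few tens of micrograms of protein per mouse, so you may need to pool mice, with each pool counting as one replicate.
2. Recover the islets overnight, then rest them in low glucose for two hours to limit their own insulin secretion. Compare vehicle and drug, with and without 100 nM insulin for 30 minutes. Include 250 nM Torin 1 as a control for increased binding.
3. Lyse in about 100 µL of cold 0.5% NP-40 buffer with protease and phosphatase inhibitors, saving 10% as input.
4. Rotate with 10 to 15 µL resin for two hours at 4 °C, wash three times, and elute in sample buffer. Plain agarose controls for sticking.
5. Run a gradient gel, transfer to 0.2 µm membrane, and normalize 4E-BP1 and eIF4G to captured eIF4E. They should move in opposite directions.
6. Confirm that insulin alone releases 4E-BP1, then compare that drop with and without drug. Extra binding only after insulin suggests blocked release. Blot the inputs for phospho-4E-BP1 to see whether the block is upstream.

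Test the resin on MIN6 or any spare cell lysate before spending islets.

Choose PLA, with single-antibody controls, if pooling is impractical or you need beta-cell-specific results. It's also better if your drug targets the cap-binding pocket, which would interfere with capture.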